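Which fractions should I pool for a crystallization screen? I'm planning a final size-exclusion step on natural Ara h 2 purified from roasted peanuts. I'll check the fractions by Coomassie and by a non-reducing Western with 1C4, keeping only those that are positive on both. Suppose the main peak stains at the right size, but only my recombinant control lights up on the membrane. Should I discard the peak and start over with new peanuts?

Keep the peak, because that blot can't tell you what to pool. Under non-reducing conditions, 1C4 misses Ara h 2 purified from roasted peanuts while still detecting the tagged recombinant. The pattern you describe is exactly what authentic protein gives, and a fresh purification checked the same way would lead you back to it. Your control vouches only for the reagents.

Take a small aliquot of each fraction and reduce it before electrophoresis. Use one volume of 4× buffer (200 mM Tris, 300 mM DTT, 4% SDS, 40% glycerol and bromophenol blue) to three volumes of aliquot, and give it 10 minutes at 95 °C. The DTT is essential, as the protein stays undetected after heating in SDS alone. Run 2 µg per lane, transfer to nitrocellulose, probe with 1C4 at 1:1,000 and develop by colorimetric alkaline phosphatase detection.

Only the gel aliquots get DTT, so your crystallization material keeps its disulfides. Pool the fractions that look clean by Coomassie and show isoform bands at about 16–18 kDa on the reduced blot.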